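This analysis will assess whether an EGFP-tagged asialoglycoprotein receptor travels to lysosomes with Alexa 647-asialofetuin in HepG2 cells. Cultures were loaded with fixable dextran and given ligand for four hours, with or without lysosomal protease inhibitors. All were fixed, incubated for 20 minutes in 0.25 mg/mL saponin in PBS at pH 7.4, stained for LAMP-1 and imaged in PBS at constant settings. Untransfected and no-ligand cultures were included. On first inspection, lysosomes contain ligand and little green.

Green intensity in these images reflects both the amount of intact tag and the pH around it. In live cells, and potentially in fixed cells that were never permeabilized, lysosomal EGFP can be present yet dark. These cultures were all treated with saponin and imaged at neutral pH, so that concern does not apply, and standard colocalization analysis will proceed on the existing images.

1. Lysosomes will be segmented from the dextran channel, with LAMP-1 as confirmation.
2. Local background will be subtracted, and untransfected cells will set the GFP detection threshold.
3. Lysosomal GFP intensity and the proportion of ligand-positive lysosomes above that threshold will be calculated for each cell.
4. Values will be averaged by independent culture and compared across ligand and inhibitor conditions.

If GFP stays at background even with inhibitors, it will be reported as not detected in permeabilized cells, consistent with the receptor separating from its cargo. Accumulation only with inhibitors will be read as delivery followed by digestion. No pH correction will be applied.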